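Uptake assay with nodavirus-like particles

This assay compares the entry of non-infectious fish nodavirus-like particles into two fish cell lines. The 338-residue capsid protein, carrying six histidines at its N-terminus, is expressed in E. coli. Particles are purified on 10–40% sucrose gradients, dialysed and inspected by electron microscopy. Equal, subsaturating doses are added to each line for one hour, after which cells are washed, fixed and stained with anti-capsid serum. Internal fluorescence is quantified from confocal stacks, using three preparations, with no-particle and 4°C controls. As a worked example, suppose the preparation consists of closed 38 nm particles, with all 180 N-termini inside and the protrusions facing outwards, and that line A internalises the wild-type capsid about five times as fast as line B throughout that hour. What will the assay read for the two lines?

We have two comparisons to examine here: tagged particles standing in for wild type, and fluorescence in line A set against line B.

Take the tag first. With 180 copies, an exposed histidine tag could alter binding, and we couldn't assume the error would cancel, because the lines may use different receptors or surface glycans. But we have closed particles with every N-terminus inside and the protrusions facing outwards. The cells therefore meet essentially the wild-type surface. To change the ratio appreciably, the buried tag would have to remodel that surface or become exposed before uptake on a substantial fraction of particles, and nothing here suggests either. Exposure later, in an endosome, would come after the step we are counting.

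Now we ask whether one internalised particle gives the same signal in both lines. Autofluorescence may differ, but each line has its own no-particle control. Surface binding may differ too, and the confocal sections and 4°C controls let us separate that from entry. Those controls don't reveal differences in degradation, so faster destruction in A could compress the ratio. To erase a fivefold difference, though, A would have to lose about 80% of its signal while B lost almost none. That is unlikely within an hour for a compact capsid detected with polyclonal serum, which can also recognise partly degraded protein. With the usual permeabilisation and identical, unsaturated imaging settings, signal per particle should be similar.

Finally, the doses are equal and subsaturating, and the rate difference holds throughout the hour, so accumulated uptake preserves it. We should read about five times as much background-corrected internal fluorescence per cell in line A as in line B. The no-particle controls should show only background, and the 4°C controls mainly surface staining with little internal signal.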